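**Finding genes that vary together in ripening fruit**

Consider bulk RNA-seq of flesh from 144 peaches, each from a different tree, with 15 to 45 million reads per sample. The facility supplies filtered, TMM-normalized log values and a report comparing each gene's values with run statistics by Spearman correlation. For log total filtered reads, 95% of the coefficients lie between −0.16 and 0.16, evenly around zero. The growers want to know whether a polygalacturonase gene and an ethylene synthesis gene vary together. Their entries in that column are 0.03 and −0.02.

The supplied values can be used as they are. To see why, recall that TMM applies one factor to all genes in a sample. Where counts are not proportional to library size, a single factor leaves some genes rising with depth and others falling. Those trends can produce a strong correlation or conceal one, even within one batch and with unremarkable principal components. Such dependence calls for gene-wise correction, by RUV-III or by regression on log library size.

The facility's report already shows that this has not happened here. Without dependence, about 95% of gene-level coefficients should fall within ±2/√n. For 144 samples that is about ±0.17, which matches the reported spread. Both genes of interest also sit close to zero.

The analysis therefore follows the usual course.

1. Retain the TMM-normalized log values, and confirm that both genes have enough reads to be measured reliably.
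2. Plot one gene against the other. Look for curvature, isolated points and separate clusters, such as different cultivars.
3. Compute Pearson's r if the relationship is roughly linear. Use Spearman's coefficient if it is monotonic but curved.
4. For Pearson's r, obtain a 95% interval by calculating atanh(r) ± 1.96/√(n−3) and transforming both limits back with tanh. For Spearman's coefficient, bootstrap over fruit.
5. If the search is extended to many gene pairs, control the false discovery rate.
6. Confirm any relationship that will guide further work on an independent platform, such as qPCR.

Further adjustment for depth would accomplish almost nothing. The partial correlation of genes A and B given log library size L is (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)]. With coefficients of 0.03 and −0.02, the numerator shifts by 0.0006 and the denominator is essentially one.

Interpretation requires the ordinary care. Two genes may vary together because both follow ripeness, without either controlling the other.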